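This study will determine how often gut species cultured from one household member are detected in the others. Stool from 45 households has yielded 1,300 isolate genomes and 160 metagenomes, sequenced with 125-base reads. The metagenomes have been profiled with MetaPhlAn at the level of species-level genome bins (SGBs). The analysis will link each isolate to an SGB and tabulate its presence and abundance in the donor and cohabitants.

A join on nearest-genome labels alone could declare a species absent from households that all carry it. MetaPhlAn's markers can consistently report a bin's isolates under another SGB, even when database releases match. Labels will therefore be verified through the profiler.

FastANI against that release's centroids or representatives will supply provisional labels, requiring identity above 94% and aligned fraction above 30%. All failures and five random genomes per bin, or every member of smaller bins, will be tested regardless of match strength. Five is an unvalidated working choice.

Each genome will be simulated separately as 125-base reads at tenfold coverage and profiled with the metagenomes' software version, database and settings. Bins returning a uniform alternative will be relabelled throughout. Discordant bins will be profiled in full and resolved per isolate. FastANI failures will receive their profiler label, or be excluded if they have none.

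Household tables will use the identifiers as MetaPhlAn prints them. Both labels and their disagreement rate will be reported, and isolates undetectable from their own reads will have abundance recorded as unknown.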